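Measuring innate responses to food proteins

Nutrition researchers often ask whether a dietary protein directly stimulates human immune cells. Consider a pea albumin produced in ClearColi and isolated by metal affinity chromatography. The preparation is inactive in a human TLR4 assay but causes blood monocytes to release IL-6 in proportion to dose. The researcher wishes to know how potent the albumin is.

Potency cannot yet be assigned, because TLR4-inactive preparations may still contain other bacterial stimulants. Polymyxin B resin, although known for endotoxin removal, can greatly diminish this activity too. A provisional recipe, supported by sparse evidence, uses 200 µl of washed resin per milligram of protein, mixed for 8 hours at room temperature.

Verify the cleanup by comparing equal protein concentrations before and after treatment on monocytic reporters rich in CD14, seeking a baseline signal at the intended dose. Cells selected merely for detecting synthetic TLR2 ligands may underreport the contamination. Only then should the IL-6 curve be repeated.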